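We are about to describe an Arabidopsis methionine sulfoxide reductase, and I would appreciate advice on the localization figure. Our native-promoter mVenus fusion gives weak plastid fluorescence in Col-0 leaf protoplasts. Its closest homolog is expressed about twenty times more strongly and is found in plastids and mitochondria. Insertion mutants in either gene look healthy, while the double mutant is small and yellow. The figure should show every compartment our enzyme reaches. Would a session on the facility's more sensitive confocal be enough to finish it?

Image your existing fusion in the homolog's single knockout alongside Col-0, and add a strong-promoter fusion in Col-0 as a second test. Better sensitivity alone may leave the list incomplete, because one pool of a weakly expressed protein can remain undetectable while an abundant, redundant paralog is present. Your genetics and the homolog's location make mitochondria worth testing.

1. Confirm that the homolog's insertion line is homozygous and lacks an intact transcript. Avoid the yellow double mutant, whose organelles may be abnormal.
2. Grow that line with Col-0, isolate protoplasts on the same day, and give both equal amounts of the native-promoter plasmid. Spend most of your effort on independent repeats of this pair, since only the background differs.
3. Transfect another Col-0 aliquot with a UBIQUITIN10-driven version to see whether protein abundance limits detection.
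4. Prepare the tagged homolog as a mitochondrial positive control. Stain all samples with a mitochondrial dye, including untransfected cells of both genotypes for setting thresholds.
5. Collect images around 24 hours after transfection. Choose settings for faint mitochondria, accept saturated plastids, and keep those settings for both genotypes.
6. Score the proportion of positive cells per preparation from single optical planes, as flattened stacks can give false overlap.
7. Measure your enzyme's transcript in both backgrounds to detect any compensatory increase.

You can argue for mitochondrial targeting if the knockout and overexpression samples both show it. Be more cautious if only overexpression does, since excess protein can be misrouted. Label each panel with its genotype and promoter, and make no estimate of the wild-type pool from mutant images.

This effect has little documentation and no known mechanism. Reintroducing the homolog would test whether its absence explains any new signal, while wild-type mitochondrial proteomics or rescue with a mitochondria-restricted version would add independent support.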